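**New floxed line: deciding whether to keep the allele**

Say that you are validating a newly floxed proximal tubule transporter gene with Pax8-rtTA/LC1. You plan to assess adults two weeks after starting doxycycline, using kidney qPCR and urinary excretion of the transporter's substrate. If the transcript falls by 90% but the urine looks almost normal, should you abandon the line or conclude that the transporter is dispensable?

Measure the transporter protein in cortex before making either decision. An induced kidney knockout can lose its transcript well ahead of its protein, so normal urine may come from tubules that still contain the transporter. This happens with LAT4, and whether other renal transporters behave similarly is an open question that a blot will settle for yours.

Take a few knockouts and identically treated littermates at the intended study time. Remove the medulla, then prepare RNA and membranes from each cortex. Immunoblot the membranes, normalize to β-actin, and calculate loss as 1 − (knockout signal ÷ control signal). Co-stain sections with B0AT1 to locate any target left in proximal tubules.

- If mRNA is down about 90% but protein persists, retest in two to three weeks. For the next cohort, first try ten days of doxycycline, a booster on days 28–30, and assessment at five weeks.
- If both are high in cortex, examine recombination and repeat induction.
- If both are down about 90%, keep the line and proceed with functional testing at that time.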